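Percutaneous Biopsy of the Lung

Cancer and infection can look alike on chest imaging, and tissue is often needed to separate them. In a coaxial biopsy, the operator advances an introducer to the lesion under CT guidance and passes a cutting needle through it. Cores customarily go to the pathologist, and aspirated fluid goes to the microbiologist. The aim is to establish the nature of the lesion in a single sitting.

This customary division leaves the diagnosis of cancer entirely to the cores, which can crumble or sample beside the tumor. Aspirated cells offer a second opportunity. They are less reliable alone, but the two specimens often fail in different patients, and examining both can reduce missed cancers by about half.

After fixing two or three cores, the operator attaches a 10 mL syringe to the introducer already in place and aspirates immediately before withdrawal. Sterile portions are kept for culture and, when relevant, tuberculosis PCR. The balance is fixed in formalin and processed as a paraffin cell block, regardless of how adequate the cores appear. Malignancy in either specimen is a positive result. Neither negative pathology nor a cultured organism clears a suspicious lesion.

The benefit is known only from retrospective, single-center experience and may differ for ground-glass lesions. Any added risk is unmeasured. A department can calculate its own added yield by dividing cancers detected solely in the block by all cancers confirmed through biopsy, surgery or about two years of follow-up.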